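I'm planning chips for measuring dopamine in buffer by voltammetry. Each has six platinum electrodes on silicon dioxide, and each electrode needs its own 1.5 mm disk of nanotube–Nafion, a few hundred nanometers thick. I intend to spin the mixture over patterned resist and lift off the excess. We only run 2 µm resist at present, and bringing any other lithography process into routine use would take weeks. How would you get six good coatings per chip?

Settle the resist thickness first. Although 2 µm comfortably exceeds your film, about 15–20 µm helps Nafion lift off properly, including with nanotubes in it. That would be my default, but it is bench lore with little formal backing, so a small comparison is worthwhile before you spend weeks on it.

1. Make or obtain test pieces with your disk pattern in about 2, 7 and 15–20 µm of resist, preferably from one family. AZ 4620 suits the thick end.
2. Coat them identically. Begin with your mixture at 0.83% Nafion, diluted with 2-propanol, spin for 3–10 seconds at 750–1000 rpm, and cure at 120 °C for 20 minutes.
3. Look at the resist before stripping. If the thin pattern has dissolved, try a solvent-resistant resist.
4. Lift off and count torn, missing and bridged disks, since these would alter the area that responds to dopamine. Confirm the film thickness too.

If a thinner layer does just as well, use it. If the thickest gives more complete, separate disks, invest the weeks and adopt it.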